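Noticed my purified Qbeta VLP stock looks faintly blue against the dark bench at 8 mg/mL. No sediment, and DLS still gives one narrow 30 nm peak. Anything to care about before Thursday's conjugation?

Nothing here worries me. A faint blue cast is normal for Qbeta at 8 mg/mL, because 30 nm particles scatter blue light more strongly than red, and a dark background shows it off. With no sediment and one narrow DLS peak at the expected size, my stock is behaving well, and Thursday's conjugation can go ahead.

I'll keep it at 4 °C until then, avoiding an unnecessary freeze and thaw. The only preparation is the routine kind:

- If I'm using an NHS ester, I need an amine-free buffer such as phosphate or HEPES at about pH 7.2 to 8, since Tris and glycine compete with the surface lysines.
- I'll base reagent equivalents on a BCA or Bradford value, because the packaged RNA inflates A280. At about 14 kDa per coat protein, 8 mg/mL is roughly 0.56 mM subunits, with 180 subunits per particle.
- I'll add any DMSO stock slowly with mixing and keep the final solvent at about 10% or less, which limits local precipitation.
- I'll save a little unmodified stock to run beside the conjugate on reducing SDS-PAGE and DLS.

The change worth watching for is a shift from clear blue to milky white, or visible flecks, especially once the linker or cargo goes in. If the cargo is hydrophobic or new to me, a 50 µL trial at 1 to 2 mg/mL will show whether it stays soluble before I commit the batch.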